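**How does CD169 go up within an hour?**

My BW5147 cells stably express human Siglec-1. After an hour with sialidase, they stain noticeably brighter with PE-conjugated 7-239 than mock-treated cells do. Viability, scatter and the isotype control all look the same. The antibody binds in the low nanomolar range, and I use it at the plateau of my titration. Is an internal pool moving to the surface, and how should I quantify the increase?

**Best answer**

You should expect that shift even if no receptor moves. Siglec-1 binds sialic acids on the same cell, which is known as cis masking. Each contact is weak, but the ligands are crowded and anchored nearby, which may explain how they interfere with such a strong antibody. Removing them gives 7-239 better access. Your plateau does not establish that every receptor was labeled, and whether extra antibody or longer staining closes the gap is unknown.

The most useful change is to add clone 7D2, whose staining barely responds to desialylation. You could not guess this from a datasheet, because both clones recognize the terminal domain and block ligand binding.

Start by splitting a culture. Give half Clostridium perfringens neuraminidase at 0.4 U/ml for one hour at 37 °C, and incubate the rest in buffer. Make sure MAL-II lectin staining falls in the digested half.

Next, titrate both clones on both halves and stain at your chosen concentrations. Keep each probe in its own tube, because one can weaken or boost another's binding.

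Then work out these values:

R = (treated median − its background) / (mock median − its background)

Unmasking index = R for 7-239 / R for 7D2

Finally, test a sialylated ligand such as GM3 liposomes. Binding should increase after digestion and be prevented by blocking Siglec-1. Do not normalize it to 7-239, as that would erase some of the effect.

If 7D2 stays almost level and the index exceeds one across repeats, report increased accessibility at similar abundance. The index is uncalibrated, so it cannot give you a percentage of masked receptors. Should both clones rise strongly, test your trafficking idea by surface biotinylation and immunoblotting. Support for this pattern is still narrow, with stable abundance inferred from other probes, so measure the shift in your own line.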